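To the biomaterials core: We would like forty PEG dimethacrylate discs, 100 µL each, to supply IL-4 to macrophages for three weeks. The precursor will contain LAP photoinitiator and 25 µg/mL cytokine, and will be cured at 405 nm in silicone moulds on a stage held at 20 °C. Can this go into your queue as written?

Reply: Lamp heating is the usual concern, but your cooled stage takes care of that. We are more uneasy about a trace ingredient sitting through the reaction that builds its container. Such a reaction may spoil only a small quantity of cargo, yet that can be all there is.

In Irgacure-cured PEG diacrylate, IL-4 at your loading can give under 2% detectable release, probably because radicals damage or tether it. Your chemistry differs, so this is only a suspicion, but you could receive forty sound discs that deliver almost nothing. Check by illuminating 25 µg/mL IL-4 with and without LAP, running an ELISA, and measuring release from one trial disc.

Our default would be to cure blank discs with 5% 3-sulfopropyl acrylate, whose negative charge retains IL-4. We would wash them for five days in PBS, sterilise and rinse them, then soak each in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C. This gives weeks of release from the diacrylate, so let us pilot it in your polymer before casting all forty.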